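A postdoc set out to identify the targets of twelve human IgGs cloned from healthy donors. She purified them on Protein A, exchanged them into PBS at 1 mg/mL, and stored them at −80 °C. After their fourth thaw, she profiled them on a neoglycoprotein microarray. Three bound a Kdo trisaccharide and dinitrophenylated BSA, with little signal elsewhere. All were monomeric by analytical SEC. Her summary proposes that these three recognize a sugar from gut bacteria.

The pairing of Kdo trisaccharide with dinitrophenylated BSA stands out, because both spots attract IgG damaged by freezing in plain PBS. Such binding can look selective while analytical SEC remains normal, so her traces do not support the claim.

She should set these three aside and express them again, keeping acid elution brief and following it with preparative SEC. After measuring concentration, she should reserve an unfrozen portion. The crucial change is to stabilize the remainder before it ever freezes, using one volume of 1 M trehalose per four of antibody (0.2 M) or one of 10% BSA per nine (1%). She should correct for dilution, quickly freeze 20 µL aliquots, and thaw each once. Stabilizer is not known to reverse existing damage.

On the repeat array, she should check those two spots alongside an identically handled antibody against a known protein. Kdo binding is credible if it appears in unfrozen material, extends to related glycans, is absent from the control and survives an independent assay. That retest matters because true Kdo binders exist.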